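Can topping up a treatment preserve its effect? Zebrafish larvae given a fresh enzyme inhibitor every day can regain the enzyme's activity within days, perhaps by producing more of it. Researchers therefore measure that activity at each harvest, and rely on early samples in which it is still low.

In infected cell cultures, a compound that stops internal compartments from acidifying can look harmless to a virus when supplied from the outset. Newly added during rapid replication, it can greatly reduce yield. Compensation by the cells is one possible explanation.

The mechanisms may differ, but in each case the history of exposure changes the answer.

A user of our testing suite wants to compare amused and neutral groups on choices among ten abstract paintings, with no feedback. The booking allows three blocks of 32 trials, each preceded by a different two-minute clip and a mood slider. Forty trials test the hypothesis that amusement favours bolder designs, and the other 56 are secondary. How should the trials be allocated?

We start by noting that the same kind of push is delivered three times. Systems that have already been pushed tend to move less. Here the clips are the daily doses and bold choices are the response, so an even allocation would probably shrink the group difference and could bury a real effect.

The zebrafish comparison fails in one respect. Measuring the enzyme exposes the recovery, but your slider may give no warning. Successive clips can shift reported mood undiminished while their influence on choice falls away, and nobody knows why. Equal shares over three blocks may forfeit a third to a half of the effect.

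Fill the first block with critical trials, keeping only indispensable fillers. Put the remaining eight or so at the start of the second, and counterbalance items between the two. Preregister the first-block contrast, and expect the late secondary trials to understate mood effects.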